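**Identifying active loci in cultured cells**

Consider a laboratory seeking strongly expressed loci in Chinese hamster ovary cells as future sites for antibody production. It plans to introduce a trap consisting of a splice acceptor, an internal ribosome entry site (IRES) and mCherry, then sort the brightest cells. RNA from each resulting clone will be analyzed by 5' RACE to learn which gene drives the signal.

A vector map shows only the intended splice. Some IRES traps can remain fluorescent while host exons join a cryptic acceptor close to the reporter, eliminating the IRES. Primers just after the designed acceptor overlook those messages. Although this has not been established in hamster cells, allowing for it costs little, because both forms carry the reporter's coding sequence. Begin with every antisense primer inside mCherry, and sequence products of all sizes. Trace each sequence upstream to its departure from the cassette, and use the adjoining host exon to identify the locus.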